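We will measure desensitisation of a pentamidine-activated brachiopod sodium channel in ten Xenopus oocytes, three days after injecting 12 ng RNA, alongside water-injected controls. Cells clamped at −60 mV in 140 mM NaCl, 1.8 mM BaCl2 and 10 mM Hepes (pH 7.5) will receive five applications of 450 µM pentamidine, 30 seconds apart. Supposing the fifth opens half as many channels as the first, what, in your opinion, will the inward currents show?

Let's write the current as the number of open channels multiplied by their conductance and the driving force. Halving the first halves the current, provided the other two hold steady.

Sodium entry could erode the driving force. As a rough estimate, 5 µA flowing for a total of 20 seconds brings in 1 nmol, adding 2 mM to about half a microlitre of cell water. Starting near 10 mM internal sodium, we lose about 5 mV from a driving force of about 125 mV. We would need sustained currents of tens of microamps to distort the result seriously.

Pentamidine is also a dication that can block some sodium channel pores, so at −60 mV it might reduce the current and give a brief rebound on washout. However, concentration and voltage are the same each time, so rapid block would scale every response equally and cancel from the ratio.

We should therefore see inward currents that shrink over the series, with the fifth about half the first when measured at the same phase of each response. A first response of −2 µA would become roughly −1 µA, while water-injected oocytes should show little or no response.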